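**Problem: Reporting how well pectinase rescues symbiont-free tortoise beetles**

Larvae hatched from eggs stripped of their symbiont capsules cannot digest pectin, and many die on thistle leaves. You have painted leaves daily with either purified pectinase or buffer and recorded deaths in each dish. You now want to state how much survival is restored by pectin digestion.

Crediting the whole difference to digestion would probably overstate it. These larvae struggle to reach protein inside leaf cells, so even micrograms painted on the surface can be valuable food, whether or not that protein is active.

**Remedy:** Repeat with buffer, active pectinase, boiled pectinase and serum albumin. Match the protein masses and use one wetting agent throughout. Confirm that boiling abolishes activity and that the active enzyme works in the wetting agent and the gut.

Expect both protein controls to give intermediate survival. Without a pilot, assume the midpoint and try values on either side. Detecting half the original gap takes roughly four times as many larvae per group.

Fit a Cox model that accounts for dishes. Report active versus boiled enzyme as the catalytic benefit, and albumin versus buffer as the general protein benefit. Suspect residual activity or contaminants if boiled enzyme outperforms albumin.

Evidence for this feeding effect is narrow, so let your albumin group show how large it is in your beetles.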